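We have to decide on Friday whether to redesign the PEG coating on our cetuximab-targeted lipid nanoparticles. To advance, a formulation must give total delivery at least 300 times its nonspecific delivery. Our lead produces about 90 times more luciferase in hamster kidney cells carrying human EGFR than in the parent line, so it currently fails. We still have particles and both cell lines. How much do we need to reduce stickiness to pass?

You cannot set that target yet, because your denominator may include targeted delivery. Although cetuximab ignores mouse EGFR, it probably recognizes the hamster version. A contribution near one percent barely affects the bright signal, but it can dominate the dim one and shift your ratio severalfold or more.

Before changing the coating, run each line with vehicle, particles alone, and particles plus free cetuximab. Preincubate for an hour, keep the competitor present, and titrate from about 80 µg/mL to maximal inhibition. Normalize and subtract vehicle to get the unblocked signal U and the blocked signal B.

Base Friday's decision on U/B in the engineered cells. If it reliably reaches 300, the lead passes. Otherwise, nonspecific delivery must fall by a factor of about 300 × B/U, with targeted delivery preserved. Check that isotype antibody does not inhibit and that B is near the level of irrelevant-antibody particles.

A repeatable drop in the blocked parent line would implicate hamster EGFR. That route remains genetically unconfirmed, and lipid particles can be quite sticky, so the redesign may still prove necessary.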